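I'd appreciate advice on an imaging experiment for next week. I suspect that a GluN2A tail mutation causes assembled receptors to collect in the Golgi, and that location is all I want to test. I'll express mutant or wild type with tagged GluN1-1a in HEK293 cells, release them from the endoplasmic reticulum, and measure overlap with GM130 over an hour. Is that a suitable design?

Yes, it is. Overlap would be a poor guide if you were ranking export, since normal GluN1/GluN2A can surface in these cells without any visible Golgi buildup. You are asking about the buildup itself, which overlap measures regardless of how wild type travels.

Findings for wild type differ from lab to lab, so check yours alongside the mutant at 0, 15, 30 and 60 minutes, with GluN1/GluN3A as a positive control. Go ahead with colocalization, and take reproducible enrichment above wild type as evidence that the mutant collects there.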